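A histologist would naturally expect warmth to improve Golgi-Cox staining, since the metal salts that outline neurons diffuse faster. But I read that thawed, unfixed human brain digests itself when warm, probably ahead of the stain. Far more neurons show up when the slabs spend their month in ice water.

My other reading concerned drug metabolites. A delicate one can be missing from extensively processed plasma though detectable in a freshly thawed portion, probably having turned into another metabolite along the way. I take from both that a procedure gives its material time to become something else.

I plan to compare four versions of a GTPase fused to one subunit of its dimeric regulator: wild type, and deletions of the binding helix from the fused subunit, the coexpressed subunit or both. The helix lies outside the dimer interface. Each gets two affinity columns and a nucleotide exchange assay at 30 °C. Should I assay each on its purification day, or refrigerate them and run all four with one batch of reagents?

The second schedule is my long soak. The form I stand to lose is the mixed complex, because removing the fused subunit's helix can release its wild-type companion after both columns are finished. The form I would gain is wild-type homodimer, which may act on the GTPase and push exchange towards normal. So whereas decayed brain looks poor, my decayed sample might look healthy, and I would write off an important helix.

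I will assay on the day, using early, stoichiometric fractions gel-filtered in the cold. Chilling only appears to reduce separation, though, and unlike the histologist I have to warm my sample. Each construct will therefore also go through size exclusion with multiangle light scattering at 30 °C. I will treat a normal rate as evidence of dispensability only where I find one species of the right mass.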